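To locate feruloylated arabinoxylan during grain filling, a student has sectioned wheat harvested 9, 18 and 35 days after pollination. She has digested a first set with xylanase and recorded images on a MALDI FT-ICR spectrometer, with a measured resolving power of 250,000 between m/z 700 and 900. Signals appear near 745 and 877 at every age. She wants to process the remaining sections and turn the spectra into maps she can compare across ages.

Xylanase releases oligomers with their esters attached, so each sodium adduct has a mass given by its parts:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

One feruloyl on four or five pentoses gives 745.215 or 877.257. One acetyl on five or six pentoses gives 743.221 or 875.263, whose M+2 isotopes lie about 0.01 Da above those targets. Dividing mass by separation shows that distinguishing them takes resolving power of roughly 70,000.

On an ordinary TOF instrument, each pair merges. Young grain is so heavily acetylated that the isotopes then mask ferulate, and the digest needs acetylxylan esterase. This student, however, has a resolving power of 250,000. Her peak width is 745 divided by 250,000, or about 0.003 Da, and only slightly greater at 877. The peaks stand apart, so she can continue with xylanase alone.

1. Desalt GH11 endoxylanase into water and prepare it at about 5 U/mL.
2. Apply it as a fine spray at 0.3 µL/mm², treating all ages alike.
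3. Hold the sections at 40 °C in saturated humidity for three hours.
4. Spray the same amount of an internal standard, such as xyloglucan heptasaccharide, onto every section, because young tissue can respond much more strongly to a given quantity.
5. Coat the sections with DHB and equimolar dimethylaniline for an even matrix layer.
6. Acquire calibrated spectra at the same resolving power. Extract the peaks near 745.215 and 877.257 with windows narrow enough to exclude their neighbors, and normalize the images to the standard.
7. For each region and age, divide feruloylated signal by nonferuloylated signal, counting the acetylated oligomers without ferulate in the latter.

These ratios are relative indices, since the two classes ionize with different efficiencies. She can read the maps as showing the feruloylated oligomers released at each age.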